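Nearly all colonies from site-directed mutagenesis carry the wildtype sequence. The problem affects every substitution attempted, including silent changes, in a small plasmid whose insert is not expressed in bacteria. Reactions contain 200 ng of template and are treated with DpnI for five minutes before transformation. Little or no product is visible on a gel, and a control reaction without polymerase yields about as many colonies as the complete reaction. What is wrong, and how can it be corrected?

The colonies come from parental template that survived DpnI, as the control without polymerase shows. There is too much template for such a short digest, and the amplification is also producing little mutant plasmid. Both need correcting.

1. Reduce the template to 1 to 10 ng per 50 microlitre reaction, or 10 to 25 ng for fully complementary primers. Add 10 to 20 units of DpnI, mix thoroughly and digest for one to two hours at 37 degrees.

2. If background persists, digest 200 ng of template alone and run it beside an untreated sample. Intact plasmid means either inactive enzyme or unmethylated DNA. Replace the DpnI, or prepare the template from a dam-positive strain such as DH5 alpha, since DNA from strains such as JM110 resists digestion.

3. Optimise the amplification. Use a high-fidelity polymerase such as Q5 or Phusion, allowing 30 seconds per kilobase of the whole plasmid, and try an annealing gradient from 55 to 72 degrees. Adding 3% DMSO can help with GC-rich templates. If a known good primer pair also fails, replace the polymerase and dNTPs.

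4. Redesign the primers if product remains scarce. Fully complementary pairs anneal to each other and give linear amplification, so even successful reactions can be faint. Back-to-back primers amplify exponentially and should give a clear band in 25 cycles, but the product needs phosphorylation and ligation. Partially overlapping primers with extended 3' ends also amplify well and need no ligation.

For the next attempt, take one substitution through the revised protocol alongside the control without polymerase. Sequence three or four colonies once the complete reaction gives at least ten times as many as the control. If both plates are empty, the background is cured, and a transformation with intact plasmid will distinguish poor competent cells from poor amplification. For a stubborn construct, assemble two overlapping PCR fragments by Gibson assembly, with the mutation in one overlap.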